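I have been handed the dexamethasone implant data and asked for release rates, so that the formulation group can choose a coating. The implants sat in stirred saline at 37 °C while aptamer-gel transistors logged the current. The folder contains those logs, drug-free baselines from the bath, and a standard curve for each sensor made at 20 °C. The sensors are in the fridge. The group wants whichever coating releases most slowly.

A rate is only as good as the concentrations behind it, and I have no curve for the warm bath. Dexamethasone is neutral, so what these devices feel is the charged DNA drawing in or stretching out. At 37 °C the free aptamer might already have its bound shape. It would then capture drug silently, and I would mistake a leaky coating for an excellent one. It might also extend where it contracted at 20 °C, making accumulation look like loss. The bath baselines cannot tell me which applies. I don't know that this sequence does either, so I need to measure it.

I'll titrate the same sensors in saline at 20, 30, 35 and 37 °C, with three replicates, a nonbinding control and roughly 15 minutes per dose. The 20 °C run will also show whether they have aged.

If 37 °C gives a dependable response, I'll fit S = Smax·c/(K + c), preserving the sign of the current change S. Then I'll convert readings below saturation with c = K·S/(Smax − S) and fit release rates. If it gives none, these logs cannot rank the coatings, and we must repeat with another aptamer or HPLC.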